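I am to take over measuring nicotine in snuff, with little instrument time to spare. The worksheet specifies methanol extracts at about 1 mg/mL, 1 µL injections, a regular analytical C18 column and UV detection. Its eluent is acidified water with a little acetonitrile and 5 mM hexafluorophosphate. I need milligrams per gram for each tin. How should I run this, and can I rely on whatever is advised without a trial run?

These peaks come from nicotine retained with the help of hexafluorophosphate, and at only 5 mM, even my 1 µL in methanol gives distorted shapes that vary between runs. I need no trial to reject that combination. I can also rely on each remedy for nicotine: 20 mM salt, mobile phase as diluent, or a 0.5 µL injection.

What I cannot assume is that every column brand behaves identically. I will therefore use 0.5 µL and open the batch with overlaid repeats of my strongest methanolic standard, continuing to the tins once shapes are good and areas match.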